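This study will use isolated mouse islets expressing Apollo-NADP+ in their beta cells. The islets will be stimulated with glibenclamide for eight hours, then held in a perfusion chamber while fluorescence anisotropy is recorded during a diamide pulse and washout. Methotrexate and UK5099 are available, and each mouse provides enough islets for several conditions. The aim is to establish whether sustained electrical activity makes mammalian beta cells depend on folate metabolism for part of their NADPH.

Primary comparison. We will compare stressed islets given methotrexate for the final hour only with stressed islets given vehicle. Both receive the full eight hours of glibenclamide, since a shorter stress may not produce the adaptation. Stress appears to enlarge the NADP+ pool, and late folate inhibition leaves the extra NADP+ oxidised. Methotrexate given throughout may inhibit NAD kinase and prevent that enlargement, producing a false negative.

Pilot. The starting doses, 20 µM glibenclamide and 50 µM methotrexate, come from zebrafish, as does the schedule. We will re-establish both in islets, confirm that oxidation levels off and controls recover, and estimate the deficit to set the number of mice.

Groups. Each preparation will also supply unstressed islets with and without methotrexate, an eight-hour co-treatment arm, and stressed islets given 200 µM UK5099 for the final hour as a positive control for slowing. Start times will be staggered to preserve both intervals.

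Recording and calculation. We will acquire five minutes of baseline, five in 10 mM diamide and ten of washout, fitting each phase separately. The primary outcome is r(20 min) − r(5 min), where r is anisotropy. The secondary outcome is the time from washout to half of each islet's own recovery. Fits will not be forced to baseline, as that makes incomplete recovery look slow. Values will be averaged within each mouse and condition.

Quality checks. The depth and speed of the diamide drop should match across groups, and an unresponsive sensor variant should stay flat. We will also compare absolute baselines, which subtraction conceals.

Interpretation. A lower plateau after late methotrexate, confined to stressed islets, will support a folate contribution even if half-time is unchanged. A normal plateau after co-treatment will not refute it. Because the evidence is pharmacological and the kinase mechanism inferred, we will confirm with LY345899 and measure NADP pools before asserting that mechanism.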